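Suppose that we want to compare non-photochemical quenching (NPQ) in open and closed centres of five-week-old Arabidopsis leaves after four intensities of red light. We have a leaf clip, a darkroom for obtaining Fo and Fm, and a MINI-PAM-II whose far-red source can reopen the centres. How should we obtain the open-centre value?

The device that prepares the sample will also be measuring it. When one function disturbs the other, the readout shifts although the sample has not, which matters most when the real change is slight.

Open-centre NPQ appears as a slight drop from Fo to Fo′. Built-in far-red can intensify the measuring light, raising Fo′ and erasing part of that drop. Open and closed centres would then seem more different than they are.

Begin, therefore, with an inert fluorescent standard at the working settings, and find g = signal with far-red / signal without. Record leaf Fo′ during ten seconds of far-red, then F′ just before a saturating pulse and Fm′ during it. Divide readings under far-red by g, subtract the photosystem I share from everything (testing values around 30% of Fo), and calculate (Fo/Fo′ − 1) × Fm/Fo. Finally, regress each leaf's Fm/F′ − 1 on Fm/Fm′ − 1. The slope should reproduce the open-to-closed ratio.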